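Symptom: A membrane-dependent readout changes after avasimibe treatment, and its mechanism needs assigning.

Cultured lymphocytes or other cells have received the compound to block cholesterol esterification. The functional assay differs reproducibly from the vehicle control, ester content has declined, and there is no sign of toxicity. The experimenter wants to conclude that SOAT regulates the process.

Explanation: These checks establish that SOAT was inhibited, but leave the phenotype's cause open. Avasimibe can also reduce glucosylceramide synthase (GCS) activity. In activated human CD4+ T cells, the resulting ceramide gain and hexosylceramide loss rival those caused by the GCS inhibitor D-PDMP. Evidence is sparse, so verify this for your cell type, concentration and exposure.

Action: Measure plasma membrane hexosylceramide and ceramide together with esters and free cholesterol. Express the treated hexosylceramide/ceramide ratio as a fraction of its paired vehicle value. Fractions repeatedly below one suggest GCS suppression, which a lysate activity assay can check.

Next, run the functional assay with four parallel arms: vehicle, avasimibe, pactimibe at a non-toxic dose with equivalent ester loss, and eliglustat or GCS knockout. Agreement with D-PDMP alone is inconclusive because that compound has other targets.

Interpretation: A phenotype shared only with eliglustat or knockout favours GCS. One shared only with pactimibe, without sphingolipid changes, favours SOAT. One shared with both may involve both enzymes. If you cannot run these controls, describe an avasimibe effect and state that GCS suppression remains an alternative.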